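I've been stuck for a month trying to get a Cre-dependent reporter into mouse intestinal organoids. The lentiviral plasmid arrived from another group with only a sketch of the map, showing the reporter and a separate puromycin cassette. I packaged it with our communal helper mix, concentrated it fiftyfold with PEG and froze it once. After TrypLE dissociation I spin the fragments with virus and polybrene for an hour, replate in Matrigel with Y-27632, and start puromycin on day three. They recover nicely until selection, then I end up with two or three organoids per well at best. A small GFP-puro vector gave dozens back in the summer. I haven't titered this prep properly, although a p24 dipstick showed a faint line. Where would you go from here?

My best bet is too little infectious virus, given the faint p24 and your success with GFP-puro. Before using more organoids, order whole-plasmid sequencing and titer on 293T cells by puromycin-resistant colonies, alongside GFP-puro.

Check helper compatibility first. A wild-type 5' LTR needs Tat, which third-generation mixes lack, so that would call for psPAX2 and pMD2.G. Next, look for a lox-stop-lox cassette with forward-facing polyadenylation signals, which truncate the viral genome, or a length approaching 9 to 10 kb between LTRs. Either favors switching to a compact FLEX reporter. Also confirm that the LTRs are intact and puromycin resistance doesn't require Cre.

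If the map is sound, package both vectors side by side. Two poor titers implicate the helpers, producer cells or transfection. Harvest at 48 and 72 hours, and titer before and after PEG to catch losses. Aim for at least 10^7 TU/mL after concentration, and use it fresh.

If titer is good, suspect weak resistance expression in organoids. Select on day four or five with the lowest dose that kills untransduced controls, often 1 to 2 µg/mL. Adding Wnt3a or CHIR99021 from two days before infection through selection helps stem cells survive.

Meanwhile, expand your survivors and test them with Cre, since a few good lines may be enough. The fallback is electroporating a piggyBac version, which tolerates stop cassettes.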